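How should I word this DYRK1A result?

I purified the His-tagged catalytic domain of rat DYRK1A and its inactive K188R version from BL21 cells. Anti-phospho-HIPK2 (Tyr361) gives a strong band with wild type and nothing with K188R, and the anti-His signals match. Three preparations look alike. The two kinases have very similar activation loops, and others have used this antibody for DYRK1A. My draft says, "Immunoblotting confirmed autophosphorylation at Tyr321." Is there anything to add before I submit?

Change it to, "Anti-phospho-HIPK2 (Tyr361) detected wild type but not K188R at equal loading, indicating tyrosine autophosphorylation. The blot does not identify the residue." Cite the independent mapping of Tyr321 separately.

This antibody also recognizes DYRK1A-Y321F made in bacteria, probably through other phosphotyrosines. K188R loses autophosphorylation everywhere, so its lane would be blank whichever site the antibody bound. Repeats, similar loops and precedent cannot distinguish the possibilities. How much of the wild-type band comes from other sites is unknown.

To test the residue, express Y321F alongside your two constructs under identical conditions. Probe all three with candidate antibodies, a general phosphotyrosine antibody and anti-His. Subtract the K188R background and divide by the His signal, provided that signal is well above background.

An antibody that still sees Y321F is not site-specific. Don't subtract that lane from wild type to estimate occupancy, since the substitution can change activity. A blank Y321F lane supports specificity only if the mutant still autophosphorylates elsewhere. If the answer stays unclear and you need it, use tandem mass spectrometry.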